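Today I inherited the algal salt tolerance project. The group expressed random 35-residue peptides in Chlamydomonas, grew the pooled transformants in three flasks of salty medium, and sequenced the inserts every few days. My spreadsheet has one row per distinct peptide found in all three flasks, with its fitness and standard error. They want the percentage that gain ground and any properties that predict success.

Before counting, I need to know how many independent peptides these rows represent. One abundant clone could have spawned many near-identical mutants, all present in every flask, and I would be counting its fate repeatedly. I will compute pairwise edit distances and form single-linkage families at a cutoff where membership holds steady. Each family's member with the smallest standard error will stand for it. The percentage and its interval then come from significantly rising representatives out of all families, and the regressions get a random effect for family.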